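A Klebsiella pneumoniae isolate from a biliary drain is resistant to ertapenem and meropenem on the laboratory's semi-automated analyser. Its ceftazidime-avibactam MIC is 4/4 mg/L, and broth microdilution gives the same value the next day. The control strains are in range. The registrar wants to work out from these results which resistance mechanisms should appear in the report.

Start with what produces an MIC. Avibactam inhibits KPC, OXA-48-like enzymes, ESBLs and AmpC, but not metallo-β-lactamases (MBLs). An MBL producer should therefore grow, provided it destroys ceftazidime fast enough in the well.

That condition depends on zinc, which the enzyme needs. Test media can hold about 0.02 mM, apparently too little for some strains, so a working MBL can give an MIC of 8/4 mg/L or less. Both methods share this weakness, and routine controls do not detect it. Their agreement therefore cannot exclude an MBL. Depending on the collection, anywhere from none to about a quarter of Enterobacterales carriers test susceptible, although zinc may not explain them all.

The steps follow from this.

1. List KPC, OXA-48-like enzymes, and ESBL or AmpC with porin loss as likelier, with MBLs "less likely, not excluded".
2. Run PCR or a lateral flow assay for NDM, VIM and IMP before ceftazidime-avibactam is started. This step matters most. If it is positive, tell the clinicians that the susceptible result is unreliable.
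3. A broken gene would also give a susceptible carrier, so check activity after a positive PCR, or if direct assays are unavailable. Incubate 10 µg meropenem disks for four hours in broth suspensions of the isolate with and without 5 mM EDTA, then overnight on susceptible E. coli. If the plain suspension shows carbapenemase activity, a zone at least 5 mm larger with EDTA indicates an MBL. A serine carbapenemase can mask this, and sequencing can reveal a truncated gene.
4. If the enzyme is active, repeat the MIC in replicate with and without zinc sulfate, adding several concentrations across about 0.07–0.17 mM. Include control strains and growth controls. A rise supports the zinc explanation, but no rise does not exclude an MBL. Keep these unvalidated MICs out of routine reports.

The zinc evidence covers few isolates and systems, and whether such infections respond to treatment is unsettled.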